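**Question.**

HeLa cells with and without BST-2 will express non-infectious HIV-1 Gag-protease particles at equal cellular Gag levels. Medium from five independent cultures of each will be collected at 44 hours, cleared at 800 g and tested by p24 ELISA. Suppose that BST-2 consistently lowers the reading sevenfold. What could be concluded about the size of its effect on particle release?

**Model answer.** Reduced protein synthesis is the obvious concern, but cellular Gag is equal.

The weakness is that a compound's whole abundance represents just one of its populations. Bystander populations inflate the estimate, above all when the intended one is small. Thus carbon-labelled malate can overstate a leaf's photosynthetic pool, probably because other pools also label. Here the bystander is free capsid, probably released despite tethering, so "sevenfold fewer particles" may understate restriction.

We can conclude that supernatant antigen falls sevenfold, and particles probably at least as much. Most remaining p24 may be non-pelletable, allowing a particle effect of roughly 20–40-fold. Evidence across labs is mixed, so no fixed correction applies. Spin equal volumes at 23,000 g for three hours, confirm full recovery, and multiply seven by the pelletable fraction without BST-2 divided by that with it.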